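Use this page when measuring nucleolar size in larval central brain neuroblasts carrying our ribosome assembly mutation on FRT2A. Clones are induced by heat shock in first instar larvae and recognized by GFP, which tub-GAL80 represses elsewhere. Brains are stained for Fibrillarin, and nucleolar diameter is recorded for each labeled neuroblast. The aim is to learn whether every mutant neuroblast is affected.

1. Include a GAL4-independent marker distal to the FRT on the GAL80 arm. Neuroblasts can heritably silence GAL80 without recombination, so some green lineages remain heterozygous.
2. Score marker loss before viewing nucleoli, so that appearance cannot bias genotyping. Measure only marker-negative clones and report the number excluded.
3. Count neuroblast clones per lobe, zeros included, in matched unshocked and shocked siblings. The first mean divided by the second estimates the false share.
4. Compare that share with the fraction of green neuroblasts that look normal, because a match is compatible with every mutant being affected.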